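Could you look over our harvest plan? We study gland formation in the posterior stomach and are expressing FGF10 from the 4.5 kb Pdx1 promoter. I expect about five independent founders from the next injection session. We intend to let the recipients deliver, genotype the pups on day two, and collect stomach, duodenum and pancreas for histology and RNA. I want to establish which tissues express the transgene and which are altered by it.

Most people would start with those three organs and dismiss anything else as an integration effect. Here that would miss the lung, and you could lose affected pups before genotyping. Early lung has weak, passing Pdx1 activity, which FGF10 seems to prolong by maintaining the cells concerned. The mechanism is unproven, but plan on serious lung defects in about half your founders.

1. Harvest at E18.5, ahead of perinatal deaths, and keep lungs with the digestive organs.
2. Photograph and process all five lobes individually from every founder. This matters most, since the defect can occupy one lobe alone. Watch for enlargement and unusually separated terminal branches.
3. Establish the source using transgene-specific RT-PCR and in situ hybridization at several levels. Secreted protein can spread well beyond a few producing cells.
4. Co-stain for PDX1 and FGF10, including well-exposed E12.5 wild-type lung to see the early PDX1 signal.
5. Take negatives from nontransgenic littermates.
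6. Tally affected founders. With five, the chance of seeing at least one is 1 − 0.5^5, or about 97%, though the underlying frequency is approximate.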